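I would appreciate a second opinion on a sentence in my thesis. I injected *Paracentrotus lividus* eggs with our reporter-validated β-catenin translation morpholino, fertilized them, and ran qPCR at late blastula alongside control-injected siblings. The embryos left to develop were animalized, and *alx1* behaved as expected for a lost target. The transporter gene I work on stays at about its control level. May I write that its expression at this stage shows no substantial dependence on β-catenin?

Yes, keep that sentence. An unchanged transcript is inconclusive when the morpholino arrives after fertilization, because protein already made escapes it. In your species, about 20 minutes of β-catenin synthesis can give nearly normal skeletogenic transcript levels despite animalization. You loaded the eggs before fertilizing them, so that early supply was blocked, as the loss of *alx1* confirms. Go ahead with your usual normalization to stable reference genes, and report the fold change against siblings with its uncertainty. State your cutoff, since a twofold threshold leaves room for modest effects.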